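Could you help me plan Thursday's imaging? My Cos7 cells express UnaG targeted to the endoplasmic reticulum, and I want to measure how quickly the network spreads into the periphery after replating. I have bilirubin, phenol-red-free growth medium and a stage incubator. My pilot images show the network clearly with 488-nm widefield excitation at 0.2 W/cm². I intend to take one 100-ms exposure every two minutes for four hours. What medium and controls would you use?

Use your normal oxygenated growth medium with bilirubin. UnaG needs special handling during single-molecule localization, when continuous light at around 300 W/cm² drives rapid photo-oxidation and can halt movement inside cells. Under those conditions, glucose oxidase and catalase with bilirubin give brighter events and protect the cells.

Your intensity is 1,500 times lower, and the whole movie contains only about 12 seconds of light. Extrapolating the approximate off-rate in air, 0.10 × intensity per second, gives 0.02 per second. Each exposure would therefore darken about 0.2% of the molecules, with two minutes available to bind fresh bilirubin. There is no meaningful photon loss to fix, and four hours of oxygen depletion could disturb spreading.

1. Equilibrate the stage at 37 °C, with humidity and the CO₂ level your medium requires, so that focus and pH remain steady.
2. Add bilirubin at the concentration that worked in your pilot, and let the signal stabilize. Shield the stock and medium from room light, which degrades it.
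3. Replate the cells, note the time, and choose moderately expressing ones with room to spread.
4. Acquire the series as planned, with the shutter closed between frames and identical camera settings throughout. Take a transmitted-light image at each time point to define the cell edge.
5. Leave a few fields unilluminated until the end. Similar spreading in those fields is a routine check that imaging has not altered the outcome.
6. Subtract background, segment the network by one consistent rule, and plot its area against time, both directly and as a fraction of cell area.
7. Repeat on separate days, and summarize spreading rates by independent experiment.

If the signal is weaker than in the pilot, check focus, expression and bilirubin freshness before increasing the light.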